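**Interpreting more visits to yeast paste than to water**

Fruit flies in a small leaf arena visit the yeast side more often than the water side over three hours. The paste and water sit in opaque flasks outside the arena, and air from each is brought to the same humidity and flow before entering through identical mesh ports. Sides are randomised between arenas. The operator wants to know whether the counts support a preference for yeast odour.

Keep the water control and analyse as planned. Water gives a misleadingly low baseline when flies can see or touch a persistent bait droplet, which they may investigate regardless of its ingredients. Such assays need a plain agar blank. Here the samples are outside the arena, and the flies encounter matching ports with equally humid air, so only odour distinguishes the sides. Run a paired test with arenas as replicates and report the yeast-to-water visit ratio with its confidence interval. An interval wholly above one supports an odour preference in this arena.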